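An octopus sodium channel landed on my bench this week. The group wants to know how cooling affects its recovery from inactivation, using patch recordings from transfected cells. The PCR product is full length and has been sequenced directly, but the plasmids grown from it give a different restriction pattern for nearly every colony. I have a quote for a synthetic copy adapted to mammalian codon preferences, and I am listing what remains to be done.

That quote needs changing. Those digests suggest rearrangement in bacteria, and a gene tuned for mammalian expression may keep the features responsible. What I need is the same protein written in the most different DNA I can manage. I will swap each codon for its least similar synonym, tidy away repeats, promoter-like motifs, extreme GC and clusters of rare codons, verify the translation, and order with the vendor's optimizer off. I am extrapolating from slim evidence in frogs, so only an intact sequence after regrowth will convince me it worked.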